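Ten thousand Borrelia cells in an immunodeficient mouse can make a poorly colonising mutant look as capable as its parent. Give a tenth as many, and the mutant falls far behind. At the higher dose, both strains probably approach the most that the host supports.

Now picture a tadpole's optic tract. Many axons can stop at a bend, yet the rest travel on, so someone recording only whether the target is reached would probably see nothing wrong. These cases share a logic: a fraction of normal capacity passes the test.

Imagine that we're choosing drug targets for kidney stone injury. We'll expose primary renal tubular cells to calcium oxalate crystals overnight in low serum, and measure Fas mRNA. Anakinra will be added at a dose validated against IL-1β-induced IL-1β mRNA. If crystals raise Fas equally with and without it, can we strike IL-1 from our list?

Ask how undemanding our test might be. Signalling that slips past the drug resembles those onward axons, and Fas, like bacterial burden, has a plateau. Tens of picograms of IL-1β per millilitre nearly reach it in these cells. Whether crystals act this way is unknown, but we might discard a real target.

So keep IL-1 listed. A control transcript can drop tenfold while Fas stays fully induced, and only blockade of Fas validates the dose. Determine its IL-1β curve, then titrate anakinra against a saturating challenge covering plausible crystal-driven exposure. Retest the crystals once you have a nontoxic concentration that holds Fas near baseline against that challenge.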